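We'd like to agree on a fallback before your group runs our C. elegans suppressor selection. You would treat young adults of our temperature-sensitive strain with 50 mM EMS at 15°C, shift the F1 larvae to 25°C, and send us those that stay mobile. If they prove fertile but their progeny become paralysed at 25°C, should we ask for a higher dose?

That outcome would point us to the short interval between treating one generation and conceiving the one under selection. Mutations can lag several divisions behind the injury that causes them, and so may arise in an embryo's body after its germline has been set aside.

Your mobile F1s would probably be mosaics of this kind. You might conclude that heritable suppressors are very rare, and more EMS would leave the timing problem in place.

Ask us for younger parents at the same dose, preferably on the first attempt. For dominant F1 selections we would aim for L2, accept L1 to L3, and exclude even eggless adults. We'd time your strain's first molt at 15°C, treat a synchronised batch after it, and send only lines whose F2 still include mobile worms at 25°C.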